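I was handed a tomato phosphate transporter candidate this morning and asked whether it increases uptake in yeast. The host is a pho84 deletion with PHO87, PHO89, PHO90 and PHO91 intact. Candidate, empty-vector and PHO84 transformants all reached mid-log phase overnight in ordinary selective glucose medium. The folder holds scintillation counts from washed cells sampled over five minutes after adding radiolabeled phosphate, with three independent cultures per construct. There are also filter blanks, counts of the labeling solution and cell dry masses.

My first question is whether these cells ever depended on the candidate to stay alive. In yeast missing all five phosphate transporters, growth on inorganic phosphate alone makes the introduced protein supply everything, and a weak one can look inactive. There I would sustain the precultures with 1 mM glycerol-3-phosphate and compare plates with and without it.

This host retains four of the five, and even the empty vector grew in ordinary medium. The measurement is also tracer entry, so the candidate has no growth threshold to clear. An organic supplement has nothing to fix here, and I can analyze the counts in the usual way.

1. I'll confirm that all constructs had the same preculture, phosphate concentration, pH and temperature, since these affect the host's own uptake.
2. I'll subtract the filter blanks and calculate counts per nanomole of phosphate from the labeling solution.
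3. I'll divide each corrected sample count by that value and by the dry mass on the filter, giving nanomoles per milligram.
4. I'll plot those amounts against time and fit the initial linear portion separately for each culture. The slope is its uptake rate.
5. I'll check that PHO84 raises the rate above the empty vector. If it doesn't, I can't make much of a negative result for the tomato protein.
6. I'll subtract the mean empty-vector rate from the mean candidate rate and report the difference with a confidence interval. The independent cultures are my replicates, because time points from one culture are linked.

The remaining native transporters will contribute background, so the increase over empty vector is what matters. If it is clear, I'll report that the candidate increases phosphate uptake in yeast. Otherwise, I'll report no detectable increase under these conditions and suggest checking expression and localization. Its role in tomato will need evidence from the plant.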